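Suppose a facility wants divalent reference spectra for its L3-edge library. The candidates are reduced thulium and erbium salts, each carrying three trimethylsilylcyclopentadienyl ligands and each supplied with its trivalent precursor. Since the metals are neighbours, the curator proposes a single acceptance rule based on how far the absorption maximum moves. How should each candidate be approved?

These neighbours need different rules. Thulium accepts the electron into 4f, and its white line drops 7–8 eV. Erbium accepts it into 5d, which affects the core level so little that the drop is at most about 1 eV. A threshold suited to thulium would exclude authentic Er(II).

For erbium, examine curvature. Its precursor has a shoulder 2–3 eV below the maximum, seen as an extra dip in the second derivative. Reduction abolishes this feature, which might reflect a 2p→5d transition shifting beneath the main peak. Thulium keeps its shoulder in both states.

Collect each salt, its precursor and an equal mixture with a common calibration foil, protecting them with vacuum, a temperature of 8–100 K and an unfocused beam. Apply the same grid and smoothing throughout, and follow the erbium dip from precursor through mixture to salt. Its disappearance leaves open a minority of Er(III), so confirm that the UV-vis spectrum survives the measurement and that later exposure to air returns the peak to the trivalent energy.

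The curator should admit thulium on its large shift, and erbium, as largely divalent, on the lost dip backed by both controls.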